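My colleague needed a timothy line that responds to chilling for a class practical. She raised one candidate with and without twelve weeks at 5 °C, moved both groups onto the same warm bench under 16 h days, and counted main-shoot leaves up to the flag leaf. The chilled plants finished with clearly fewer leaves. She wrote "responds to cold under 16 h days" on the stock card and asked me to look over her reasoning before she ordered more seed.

Her reading is sound. Leaf counts cause trouble in timothy when they stay flat and someone concludes that cold does nothing. Many accessions head much sooner after chilling, or head only after it, while making about the same number of leaves. Had her two groups looked alike, I would have asked her to leave the card undecided and score heading dates and tiller types.

Her counts fell, however, and they were true final counts, taken to the flag leaf on plants sharing a bench. The chilled shoots therefore switched to flowering after making fewer leaves. That supports a cold response in this line, just as it would in a winter cereal. She is drawing no conclusion from an absent difference, so the usual weakness of the measure does not affect her.

The card also claims no more than she needs. It names the day length and says that the line responds, which is all the practical calls for. I approved it as written and told her to order the seed.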